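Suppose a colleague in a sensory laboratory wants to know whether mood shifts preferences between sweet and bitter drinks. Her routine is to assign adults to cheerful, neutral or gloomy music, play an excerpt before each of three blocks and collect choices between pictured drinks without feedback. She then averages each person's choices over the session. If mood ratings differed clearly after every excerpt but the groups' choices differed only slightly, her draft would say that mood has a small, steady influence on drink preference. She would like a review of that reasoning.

Neither "small" nor "steady" would follow from this analysis. A session average looks the same for a weak, constant effect as for a stronger one that dies away, and ratings cannot tell the two apart.

In adults making compound-generalization choices without feedback, a film clip before each block keeps moving mood ratings while its effect on choices declines. Pooling three blocks there loses roughly a third to a half of the initial effect. Whether music and drink choices behave the same way is unsettled, so she should measure persistence and not borrow that figure as a correction. This needs no additional data.

1. Return to the individual trials, keeping the participant, group, block and choice for each. Score sweet as 1 and bitter as 0.

2. Assign 1 to cheerful, 0 to neutral and −1 to gloomy. Label the blocks 0, 1 and 2, so that the first is the reference.

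3. Fit a mixed-effects logistic regression containing group, block and their product, with participant intercepts and block slopes. Read the group coefficient as the effect in the first block. Add the interaction once for the second block and twice for the third.

4. Plot the observed group differences in each block, with intervals. Fading would appear as converging groups and an interaction opposite in sign to the group coefficient.

5. Reserve "steady" for differences that stay level with intervals narrow enough to exclude a meaningful decline. A nonsignificant interaction with a wide interval does not show that.

If the differences fall, the first change to try in her next experiment is to concentrate the critical drink pairs after the first excerpt. That schedule is untested, so she should pilot it against even spacing.

For this draft, she should move the ratings to the manipulation check and replace "small, steady influence" with the first-block estimate and its change per block, each with a confidence interval.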